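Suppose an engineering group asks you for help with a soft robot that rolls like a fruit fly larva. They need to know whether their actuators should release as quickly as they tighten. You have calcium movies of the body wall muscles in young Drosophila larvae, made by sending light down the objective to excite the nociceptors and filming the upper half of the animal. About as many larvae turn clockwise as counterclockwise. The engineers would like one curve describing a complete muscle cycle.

You might average everything and send it off. But ask first which way the animal goes. Most of us guess that it moves away from harm. In fact, a larva rolls toward the side receiving nociceptive input. Your light comes from above, so in about eight rolls out of ten, the upper muscles are contracting into the C-bend. Relaxation is happening underneath, where you cannot see it. Your average would mostly describe tightening, and the even split of directions would give you no warning.

So your first and biggest decision is the trigger. Keep this one for tightening. For release, either accept about six rolls per useful movie or stimulate the Goro command neurons further down the circuit. They can give you both views, possibly because they skip the information about stimulus location.

Next, film at around 60 frames a second, as the whole turn takes about 1.6 seconds. Write down direction and visible phase in different columns, report those counts before you drop any movies, and build a separate curve for each view.

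What counts as an active muscle? It must get brighter and shorter. Track ΔF/F in a few you can identify, and make sure it grows as they near the bend. Then put the rolls on one clock by subtracting t0 from each time and dividing by T. Your t0 is when the ventral midline of a middle segment is centered, and T is how long it takes to come around again.

Take onsets from contracting views only. When a muscle melts into the bend, you have not seen it stop, and when it stays dark, it is merely undetected in that phase. Finally, check that matching muscles fire almost together across segments, that the wave runs from belly to back on one side and back to belly on the other, and that opposite rolls are mirror images.

Hold the ratio loosely. It comes from one second instar preparation, and the idea that nearer nociceptors are driven harder remains a hypothesis. With uniform light or interneuron activation, count again.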